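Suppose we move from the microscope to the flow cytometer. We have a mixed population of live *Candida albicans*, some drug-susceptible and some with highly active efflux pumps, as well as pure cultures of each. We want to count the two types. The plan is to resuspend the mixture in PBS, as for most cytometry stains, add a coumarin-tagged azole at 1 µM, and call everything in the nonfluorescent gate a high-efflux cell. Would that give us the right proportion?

Expect it to overcount the pumpers badly. At that concentration, susceptible cells do not label clearly in PBS, and adding glucose will not help. Give them the same probe in YPAD, a rich medium, and they label while the high-efflux cells remain dark. The azole probably accumulates when cells are growing and producing ergosterol. Notice that the trouble arises in the staining tube, before any detector is involved. You may remember that rhodamine 6G works in PBS with glucose, but its conditions do not carry over.

So we dilute overnight cultures 1:50 into YPAD, shake them for two hours at 30 °C, and add 1 µM probe directly. Every tube gets two hours of loading, followed by a PBS wash and prompt acquisition at the same settings.

We run unstained cells and both pure cultures first. The dark gate means something only if the susceptible culture has moved out of it, and even then resistance takes a separate minimum inhibitory concentration assay. Once those controls separate, we draw the gate between them and count our YPAD-loaded mixture.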